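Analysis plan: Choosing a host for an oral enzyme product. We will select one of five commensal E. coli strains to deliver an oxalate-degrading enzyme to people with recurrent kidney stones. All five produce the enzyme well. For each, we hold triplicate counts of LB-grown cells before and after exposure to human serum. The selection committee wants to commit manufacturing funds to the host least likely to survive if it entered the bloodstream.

Most teams would sort the existing counts and fund the strain that died fastest. That could select the wrong host, because a strain killed after LB growth can multiply in serum after minimal-medium growth. The shift differs among strains, so no common correction will repair the ranking.

We will therefore collect new data before selecting. Each host, along with sensitive and resistant controls, will be grown to matched phase in LB and in M9 with 0.4% glucose, without yeast extract or casamino acids. Washed cells will go straight into 90% normal or heat-inactivated serum on three separate days.

The endpoint is uncapped F = CFU(3 h)/CFU(0) in normal serum. We will report both media and rank hosts by the larger of their two values, lowest first. Any value above one flags a hazard, although it does not demonstrate disease.

Finalists will be confirmed using uncultured fecal bacteria from singly colonized mice, with priority for those whose media disagree. We expect these to resemble the M9 cultures, but support for that expectation is limited.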